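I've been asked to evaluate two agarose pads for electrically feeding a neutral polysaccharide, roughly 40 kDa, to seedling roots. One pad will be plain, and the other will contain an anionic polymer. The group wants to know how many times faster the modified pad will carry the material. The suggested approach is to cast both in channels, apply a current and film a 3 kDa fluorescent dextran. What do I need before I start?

The proposed tracer has less than a tenth of the cargo's mass, and that is the first thing I should fix. In dilute crosslinked gelatin, 70 kDa dextran moves about half as fast as 3 kDa dextran, whereas in gelatin-polyacrylate it moves about half again as fast. The small one can thus miss the between-gel ratio by about a factor of three. That pattern belongs to gelatin gels, and results differ between labs even there. I can't borrow it as a correction for agarose, but it gives me good reason to check our pads.

I'll order a neutral fluorescent 40 kDa dextran and run it alongside the 3 kDa one, each at 100 µM. Interpolating between 3 and 70 kDa won't do, since middle sizes may not give middle values. I'll also check both tracers for residual charge, so that I don't mistake electrophoresis for a size effect.

The pads should be equilibrated in the seedlings' nutrient solution, because the medium can change mobility substantially. I'll cast at least three channels per formulation for each tracer.

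For each gel I need the resistance R, rechecked if the run is long. Current I and channel length L then give me E = IR/L. I'll start near 1 V/mm in channels 0.4 mm deep, remembering that the same field might overheat a thicker pad.

I'll film each front under the field, then for equally long without it to estimate diffusion. Apparent mobility is μ = (v_on − v_off)/E. Any values that depend on size will go into my report as tracer transport, with no claim about water velocity.

Finally, I'll calculate modified-to-plain ratios for the two sizes, merging them only if they agree within error. The group's estimate will rest on the 40 kDa measurement.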